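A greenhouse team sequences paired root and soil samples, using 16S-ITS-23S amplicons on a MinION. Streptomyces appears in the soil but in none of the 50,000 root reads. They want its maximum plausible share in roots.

Give no ceiling unless an assay with different primers also finds nothing in the root DNA, then quote that assay's validated detection limit.

To see why, note that N reads, true share p and relative recovery r produce Npr expected hits. Zero has probability exp(−Npr), giving a 95% bound of 3/(Nr). Because r can approach zero, even a genus at 10% can vanish despite deep sequencing. Detection in soil does not measure r in roots.

Performance varies between labs, so check yours with a mock community of root isolates.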